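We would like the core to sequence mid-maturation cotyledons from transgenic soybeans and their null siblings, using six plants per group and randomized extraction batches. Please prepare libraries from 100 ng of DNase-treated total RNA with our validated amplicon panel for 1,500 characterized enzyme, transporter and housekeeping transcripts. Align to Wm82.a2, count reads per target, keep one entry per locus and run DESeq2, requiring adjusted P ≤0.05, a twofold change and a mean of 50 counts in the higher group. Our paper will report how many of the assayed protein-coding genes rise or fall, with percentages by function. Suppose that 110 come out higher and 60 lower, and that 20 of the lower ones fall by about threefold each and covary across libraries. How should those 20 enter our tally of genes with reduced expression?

Twenty genes falling by the same amount and moving together make me ask whether one transcript has been counted twenty times. Soybean has many duplicated genes, and keeping one entry per locus removes redundant isoforms without separating reads shared between related loci.

That would worry me more in a whole transcriptome count, where repeats, doubtful gene models and nuclear copies of organelle DNA can collect reads from a common source. Here the reads come from defined amplicons in a validated panel of characterized transcripts. I haven't seen the validation, and an occasional pair of close duplicates could be imperfectly resolved, but twenty targets reporting one RNA would be a gross failure of the very thing a panel is validated to do. Genomic DNA is also an unlikely source after DNase treatment.

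I next consider whether something shared could push twenty separate measurements down. Randomized extraction makes a batch effect aligned with genotype unlikely. DESeq2 needs a reasonably stable majority of targets for normalization, which a selected panel does not guarantee. However, yours spans many functions and includes housekeeping genes, and 1,330 of its 1,500 targets are not called as changed. A scaling error would shift the whole panel, so it would hardly single out twenty for a threefold drop. Your minimum of 50 counts also argues against sparse sampling as the explanation.

The covariation itself is unsurprising to me. Any genes that are high in six null plants and low in six transgenic plants will correlate across those twelve libraries. If they also correlate within groups, a common regulator or small differences in seed maturity could explain it. They may therefore reflect a single biological response, but your paper is counting genes whose expression changes, and that count does not require each gene to respond independently.

I am fairly confident that they should enter as twenty genes, with no collapsing or special weighting. Report 60 lower and 110 higher, which is 4.0% and 7.3% if the panel represents 1,500 distinct protein-coding loci, and include each of the twenty in its functional category as usual.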